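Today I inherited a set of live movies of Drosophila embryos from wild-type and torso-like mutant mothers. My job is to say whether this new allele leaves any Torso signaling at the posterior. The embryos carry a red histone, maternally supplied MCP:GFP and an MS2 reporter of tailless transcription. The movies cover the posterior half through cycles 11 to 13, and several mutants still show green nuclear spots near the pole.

A hasty verdict that the leftover green is an artifact would throw away the answer. Persistent polar signal is suspect with strongly expressed GFP:Grp1[PH], which can linger and broaden without Torso signaling, conceivably by binding other lipids when PIP3 runs low. That sensor calls for membrane-to-cytoplasm ratios in single buds, followed up to cycle 10 metaphase.

My GFP, though, marks nascent RNA from a Torso target gene. Lipid binding plays no part in making these spots, so I can score the expression domain as usual.

I will take the same portion of interphase 13 from every movie, detect spots with one threshold, and calculate the fraction of active nuclei along the embryo's axis. That gives me one posterior domain width per embryo to compare between genotypes. Complete loss of signaling should essentially eliminate posterior tailless transcription. If the mutants reproducibly keep a smaller domain, I will report that the allele appears to leave some signaling intact.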